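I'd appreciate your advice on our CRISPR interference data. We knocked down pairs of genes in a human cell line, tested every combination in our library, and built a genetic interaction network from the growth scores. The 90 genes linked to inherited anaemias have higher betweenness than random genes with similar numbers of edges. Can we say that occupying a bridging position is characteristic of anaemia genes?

Disease genes gather in particular functions, and each function has its own network position. Your result could therefore reflect processes such as ribosome production, despite exhaustive testing and degree matching.

Compare against non-disease library genes with the same functional mix. Since genes have multiple annotations, start from a random, equally sized set and accept single-gene swaps only when they reduce the summed squared differences in broad GO term counts. Continue to a plateau, and repeat for 1,000 sets. Claim something beyond annotated function only if betweenness still stands out against them.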